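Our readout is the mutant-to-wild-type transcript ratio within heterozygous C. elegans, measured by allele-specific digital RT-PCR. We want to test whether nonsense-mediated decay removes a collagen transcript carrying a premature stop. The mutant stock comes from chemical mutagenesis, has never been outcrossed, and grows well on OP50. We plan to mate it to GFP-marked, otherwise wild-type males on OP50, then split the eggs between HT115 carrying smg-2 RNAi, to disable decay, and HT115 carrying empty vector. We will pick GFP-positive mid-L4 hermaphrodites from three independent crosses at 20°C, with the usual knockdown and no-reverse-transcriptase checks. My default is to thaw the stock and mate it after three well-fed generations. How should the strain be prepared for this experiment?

If nonsense-mediated decay removes the transcript, the mutant-to-wild-type ratio should be low on empty vector and rise on smg-2 RNAi. A stock that has never been outcrossed probably carries hundreds of other mutations, so preparation depends on whether these could imitate or hide that rise.

The measured animals are GFP-positive cross progeny, which excludes selfed homozygotes and gives each a wild-type paternal genome. Recessive defects in decay or RNAi should therefore be complemented, while a dominant or maternal impairment of RNAi would show in the knockdown check. Background effects on general transcription act on both alleles within the same animals. The same holds for the sharp cycling of collagen expression around moults, so small staging differences among mid-L4 animals should largely cancel in the ratio.

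A linked regulatory variant could lower expression of the mutant allele alone. However, eggs from each cross are split between treatments, so it would be present in both and would not itself produce a smg-2-dependent rise. Imitating that would most plausibly take a second decay-triggering lesion in the same gene. Several hundred mutations across 100 megabases give roughly a one percent chance of any extra hit in a two-kilobase gene, and few such hits would trigger decay. Routine outcrossing would not remove so close a variant anyway.

The change from OP50 to HT115 applies to both treatments, and feeding from hatching leaves most of larval development for a knockdown that will be verified. The stock grows well on the food used for mating, and three well-fed generations allow recovery from thawing, with any lingering parental effect shared between the siblings being compared.

None of these risks makes outcrossing worth the delay for this measurement. The stock should be thawed, grown for three well-fed generations and mated as planned.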